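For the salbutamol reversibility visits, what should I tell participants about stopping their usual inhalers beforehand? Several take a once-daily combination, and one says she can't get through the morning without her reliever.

Give each participant written stop times for their own inhalers, approved by the study doctor. Unless your protocol differs, use the ATS/ERS 2019 intervals: 4 to 6 hours for salbutamol, 12 for ipratropium, 24 for formoterol or salmeterol, 36 for vilanterol, indacaterol or olodaterol, and 36 to 48 for tiotropium, umeclidinium or glycopyrronium. Steroid-only inhalers can continue.

For combinations, follow the longest-acting ingredient. That means 36 hours for Relvar/Breo and 36 to 48 for Anoro or Trelegy. For a Wednesday morning visit, someone who doses in the morning takes their last dose early on Monday and brings the inhaler to restart after testing.

Tell everyone, "If you need your reliever, take it, note the time and ring us. If it isn't helping, get urgent care."

The woman who needs hers every morning should have a clinical review before withholding anything, as her disease may be poorly controlled. If she is cleared, book her first thing, or 4 to 6 hours after her morning salbutamol. Check which reliever she uses, because budesonide/formoterol needs the longer interval. If she can't manage the gap, test her on treatment and record the deviation, since a small response won't exclude reversibility.

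Send a reminder three days ahead, and record actual last-dose times on arrival.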